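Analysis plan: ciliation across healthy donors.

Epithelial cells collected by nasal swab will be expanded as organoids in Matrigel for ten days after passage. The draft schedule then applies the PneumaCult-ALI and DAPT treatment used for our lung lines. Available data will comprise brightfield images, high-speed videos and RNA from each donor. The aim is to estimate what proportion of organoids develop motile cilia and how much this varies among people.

The nasal origin of these cultures changes the schedule. Lung organoids expand as hollow spheres, whereas nasal ones largely remain solid and probably lack space for inward-facing cilia. Under the draft schedule, low ciliation could reflect organoid shape and be misread as a donor trait.

Lumens will therefore be opened before differentiation. On days 0 and 2, wells will receive Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or inhibitors. On day 4, we will verify that the hollow fraction and lumen diameters exceed baseline. Complete PneumaCult-ALI with 10 µM DAPT will then be supplied on alternate days.

The primary outcome, measured on day 14, will be the number of beating organoids divided by all organoids in preselected fields at 400×. FOXJ1 and SNTN expression relative to expanding cultures will confirm differentiation.

Support for pretreatment is qualitative and inconsistent across laboratories. Each donor will therefore also contribute directly switched wells, and both conditions will be reported alongside their hollow fractions.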